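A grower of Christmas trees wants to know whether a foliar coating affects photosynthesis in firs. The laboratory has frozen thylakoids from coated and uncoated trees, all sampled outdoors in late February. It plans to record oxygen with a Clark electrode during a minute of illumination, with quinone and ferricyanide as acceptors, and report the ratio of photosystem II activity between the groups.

These membranes come from a cold-acclimated conifer. In pine, such material consumes oxygen strongly in the light, apparently around photosystem I, even with artificial acceptors. Fir may do the same.

Let P be production, U light-driven uptake and D dark drift. The illuminated slope is P − U + D. Subtracting the dark slope leaves P − U, so the ratio between groups is (P₁ − U₁)/(P₂ − U₂). Even equal uptake does not cancel, and if U exceeds P, working membranes give a falling trace.

U needs dissolved oxygen, whereas P does not. Removing oxygen therefore brings the corrected slope close to P, which leads to the following steps for every sample.

1. Put 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol in the calibrated chamber at 10–12 °C, with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Freeze-thawed thylakoids need no uncoupler.
2. Close the chamber and deliver nitrogen through a needle until the signal is zero.
3. In darkness, add thylakoids equivalent to 50 µg of chlorophyll. The addition resupplies oxygen to U, so keep bubbling until zero is regained, roughly 8–10 seconds.
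4. Shut off the gas, seal with no trapped bubbles, and promptly give 60 seconds of light.
5. Select an early linear window, because the oxygen produced gradually revives U.
6. Calculate the rate in µmol O₂ per mg chlorophyll per hour as drift-corrected slope (nmol/mL/min) × volume (mL) × 60 ÷ chlorophyll (µg). Report it with the 60-second yield, label both as net, and form the coated-to-uncoated ratio.

The case for purging rests on a small amount of Scots pine work, so test it on fir by running matched aliquots in air. Lower or reversed traces there show oxygen-dependent interference, while agreement means purging matters little. If available, membrane-inlet mass spectrometry with 10% H₂¹⁸O separates production, mainly at mass 34, from consumption, mainly at mass 32.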